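Does a correct address guarantee arrival? In leaf cells incubated without light, a protein meant for the chloroplast's inner membrane stacks may enter the organelle and get no further. The last step probably requires the proton gradient that illumination supplies. Transport has requirements of its own, as the following case also shows.

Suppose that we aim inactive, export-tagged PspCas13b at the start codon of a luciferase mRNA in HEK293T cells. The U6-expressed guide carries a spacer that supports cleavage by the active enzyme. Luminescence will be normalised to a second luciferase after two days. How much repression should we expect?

The blocker has two components, and only one has been given directions. When part of a complex is held behind a boundary, the whole looks feebler than it is. Like the stalled leaf protein, a U6 guide accumulates short of where it is needed: it remains largely nuclear, while ribosomes work in the cytoplasm. Expect anything from partial repression to none, even with this good spacer.

The cure here lies in the transcript, not the incubation. Keep the protein, and express the guide from the human U1 promoter, beginning with adenosine. Omit the snRNA body, including stem-loop 4 and the Sm site, but retain the native downstream region and 3′ box. These capped guides are exported and should repress more strongly. Measure the gain against U6, giving each cassette a non-targeting control.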